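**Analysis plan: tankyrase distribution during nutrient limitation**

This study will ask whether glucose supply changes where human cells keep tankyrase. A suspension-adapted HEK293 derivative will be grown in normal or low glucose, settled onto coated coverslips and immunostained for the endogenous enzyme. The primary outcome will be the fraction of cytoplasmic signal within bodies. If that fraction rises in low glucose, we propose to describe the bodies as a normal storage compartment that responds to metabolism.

**Rationale.** In HEK293 cells, resident adenoviral E1B-55k collects endogenous tankyrase, AXIN1, APC and DVL2 into large perinuclear bodies, usually one per cell. We will treat this suspension derivative as possibly affected. Comparing glucose levels alone cannot establish a normal compartment, because both arms share the viral background. Findings vary among laboratories, some of which see mainly diffuse staining, so we will score our own cultures.

**Staining.** Cells will receive 15 minutes in 4% paraformaldehyde and 15 minutes in 0.1% Triton X-100. Antibodies to E1B-55k (2A6) and tankyrase (H-350), each at 1:50, will be followed by secondaries at 1:500. Both incubations will last one hour at room temperature in PBS with 4% BSA.

**Scoring.** Using wide-field Z-stacks at 63x, we will record the primary outcome, body number and E1B-55k overlap in about 100 cells per condition. No body will be excluded for lying near the nucleus, since that position alone does not establish an artifact.

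**Dependence.** Overlap cannot show that the viral protein holds a body together, so the decisive step is to repeat the glucose comparison after knockdown. We will transfect 40 nM E1B-55k or control siRNA, replace the medium at 24 hours, and fix or lyse at 72 hours. Immunoblotting will confirm depletion. If this derivative behaves like its parent, about three quarters of spherical bodies will vanish with little change in total tankyrase. Any remaining rods will be tallied separately.

**Independent line.** The glucose comparison will also run in an unrelated human line lacking E1B-55k. Bodies that lack the viral protein or resist knockdown must meet this comparison too.

**Decision.** Bodies that co-stain and disperse will be reported as E1B-55k-dependent. We will pursue the storage hypothesis only for a glucose response that persists after knockdown and appears in the unrelated line.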